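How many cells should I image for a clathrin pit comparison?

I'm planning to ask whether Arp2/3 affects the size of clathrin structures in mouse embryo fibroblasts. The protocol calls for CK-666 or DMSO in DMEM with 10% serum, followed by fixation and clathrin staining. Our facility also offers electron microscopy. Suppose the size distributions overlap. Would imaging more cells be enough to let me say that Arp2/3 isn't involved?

No. More cells sharpen the size estimate, but they cannot tell you whether the inhibitor removed its target networks. In mammalian cultures with 2–10% serum, a lot of branched actin can outlast CK-666, and it could still be supporting your pits. For a claim of no involvement, set things up this way.

First, reduce the serum. Give attached cells about 18 hours in DMEM plus 0.1% fetal bovine serum, then 200 µM CK-666 for 4 hours in L-15 plus 0.1% serum. That clears branched actin from most, though not all, clathrin lattices on the attached membrane of HeLa, U2OS and PtK2 cells. Its strength in your fibroblasts needs checking.

Second, watch whether the cells stay attached, since some types lift off in low serum. If yours do, try skipping the overnight starvation and using 100 µM for 4 hours in 0.1% serum. This enlarges clathrin structures in detachment-prone mouse embryo fibroblasts lacking epsins 2 and 3, but the amount of branched actin it removes isn't established.

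Third, give the DMSO group exactly the same media for exactly the same times. Low serum with vehicle can itself make flat lattices somewhat bigger, which matters when size is your readout.

Fourth, ask the facility for platinum replicas of both groups. Work out what fraction of clathrin structures contact branched networks, and ignore the unbranched filaments left after treatment. Phalloidin won't substitute for this, as it stains both kinds.

Finally, read size and actin together. Overlapping sizes with plenty of remaining branches leave the question open. Overlapping sizes with branches largely gone support the claim that size withstands strong inhibition.

If your cells cannot manage even brief serum withdrawal, keep the serum, because partial inhibition can still reveal a clear effect. Otherwise, spend your next session on the low-serum pair and its replicas.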